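A temperature tag on a bat's back can still read cold as the animal leaves a cool roost. If that departure reading defines normal warmth, the torpor cutoff drops and torpor is missed. An upper percentile of the bat's whole record can serve instead, provided it is truly warm.

On western blots, total GSK3β is often taken as the fixed point for judging this kinase's phosphorylation. Its inhibitor CHIR99021 can lower that total, raising the ratio by itself. Both supposed anchors drift under the conditions being studied.

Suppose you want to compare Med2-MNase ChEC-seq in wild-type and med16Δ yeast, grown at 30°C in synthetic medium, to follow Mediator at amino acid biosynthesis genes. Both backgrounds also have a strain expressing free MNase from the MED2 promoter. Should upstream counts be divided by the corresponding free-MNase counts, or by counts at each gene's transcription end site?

Free MNase is the anchor liable to drift here, since deleting a Mediator subunit can change its expression and cutting. Unlike the bat and kinase references, it can drift upward, even after depth scaling, and Med2 would seem to leave sites it still occupies. A loading control, which rescues the blot, can't correct cleavage. End sites can help because they are accessible, should be unbound, and share the upstream regions' digestion.

1. Blot both MNase constructs across genotypes and compare scaled control tracks. If either differs, choose end sites.
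2. In each library, count the 500 bp upstream of the start site (U) and the 500 bp centred on the end site (T).
3. Compare mutant and wild-type log2(U/T) over the whole gene set.
4. Score free MNase separately as the negative control. If it moves as much as the fusion, do not report altered binding.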